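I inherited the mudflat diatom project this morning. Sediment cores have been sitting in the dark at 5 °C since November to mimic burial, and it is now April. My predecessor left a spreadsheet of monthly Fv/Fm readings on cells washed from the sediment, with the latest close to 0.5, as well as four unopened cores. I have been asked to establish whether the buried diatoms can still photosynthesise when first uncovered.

Every reading in that spreadsheet was taken on dark-adapted cells, so none tests electron flow under sustained light. After months of storage, algae can hold this ratio with no detectable transport. I do not know whether these diatoms do, so I need rapid light curves.

I will collect fresh diatoms first to find a saturating light range. Then I will dark-adapt suspensions from each core for fifteen minutes, read Fv/Fm, and climb through that range in nine steps of 20 seconds. Each irradiance E gives me a fluorescence level F and a flash-induced peak Fm′. From these I get Y = (Fm′ − F)/Fm′, and relative transport is 0.5 × Y × E. Only a measurable response will let me say that they photosynthesise.

If nothing registers, I will check the fluorometer using filtrate and the fresh cells. To separate dormancy from death, I would then restore favourable conditions and repeat the curves for at least a week.

For the earlier months, all I can report is that variable fluorescence remained.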